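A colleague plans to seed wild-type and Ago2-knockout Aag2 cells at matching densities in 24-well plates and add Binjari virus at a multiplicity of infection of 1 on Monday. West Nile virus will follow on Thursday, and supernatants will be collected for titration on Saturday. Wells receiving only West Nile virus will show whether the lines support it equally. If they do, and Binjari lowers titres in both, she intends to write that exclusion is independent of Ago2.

That conclusion would not follow, because by Saturday she will be comparing cultures in very different states. Binjari costs wild-type Aag2 roughly a quarter of its viability without changing its appearance. It costs the knockout more than half within about four days. Her challenge-only wells contain no Binjari, so they can agree perfectly and miss this, and matching densities does not match health.

Poor West Nile growth in the knockout probably owes something to that damage, although real competition for cellular resources is also possible. Either might keep titres low even if the usual mechanism had been lost along with Ago2.

The most important addition is a preliminary week with Binjari alone. Each line should have infected and uninfected wells in triplicate, with one set for Thursday and another for Saturday. On those days she should inspect the monolayers, run MTT assays and calculate each line's blank-corrected signal as a fraction of its own uninfected control.

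If the knockout declines clearly more, as she should expect, or both lines are severely affected, the comparison is confounded. That finding would not establish the cause of suppression. Should both remain comparably healthy, she can go ahead, adding viability measurements on doubly infected wells and confirming similar intracellular Binjari loads.

Her main exclusion measurement belongs in the wild type, where her dose and schedule make a reasonable first screen. She needs a stock cleared of resident viruses, as Aag2 usually carries an insect-specific flavivirus already, and she should be prepared for modest suppression or none.

Substituting acutely infected C6/36 would bring the same damage. If she needs that line, she should add persistently infected cultures, which look normal after 5 passages, reach stable titres in 10 to 30, and retain weaker exclusion. They also contain less Binjari, so they cannot isolate the effect of damage.

I recommend proceeding with the wild type and describing Ago2's role as unresolved unless the knockout meets both the health and load conditions.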